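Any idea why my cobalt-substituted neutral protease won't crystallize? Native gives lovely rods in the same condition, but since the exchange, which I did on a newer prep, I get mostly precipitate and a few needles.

My first suspect is the newer prep or damage during the exchange, since replacing zinc with cobalt usually changes the structure very little. The quickest test is to set up unexchanged new prep beside the cobalt protein, using the same reservoir solution, plus old native if any remains.

If the unexchanged protein also fails, repurify it by size exclusion and match the old prep's buffer and concentration. If only the cobalt sample fails, check for autolysis on a gel and for aggregation by size exclusion or light scattering. Thermolysin-like neutral proteases need calcium for stability, so repeat the exchange cold with 1,10-phenanthroline rather than EDTA, keeping 5 to 10 mM CaCl2 throughout. Leftover cobalt can also precipitate protein, so desalt to around 0.1 mM free cobalt and avoid phosphate.

If the sample looks healthy, precipitate and needles suggest excessive supersaturation. Try 60 to 90% of the usual precipitant at full and half protein concentration, and microseed with serial dilutions of crushed native rods. I'd include seeding in the very next tray, as it often recovers the original form.

Failing that, exchange the metal in native crystals by soaking in mother liquor with phenanthroline, washing, then adding cobalt. Confirm substitution with anomalous data around the cobalt and zinc edges.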